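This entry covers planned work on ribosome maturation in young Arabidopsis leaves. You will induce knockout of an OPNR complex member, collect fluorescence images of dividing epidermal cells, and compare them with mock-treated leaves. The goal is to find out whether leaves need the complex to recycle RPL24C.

1. Try YFP-NOG1-1 first. In root meristems it gains cytosolic signal after knockout, whereas the already bright cytosolic RPL24C-YFP fades. Leaves may behave likewise, but that needs testing.
2. Confirm the knockout and match imaging settings, so that samples are comparable.
3. Subtract background and score cytosolic gain against variation among mock leaves. This gives indirect evidence of a block.
4. Never exclude retention on fading RPL24C-YFP alone, since native RPL24C accumulates in cytosolic 60S fractions from knockout callus. Analyse your own 60S fractions by mass spectrometry before making claims about that protein.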